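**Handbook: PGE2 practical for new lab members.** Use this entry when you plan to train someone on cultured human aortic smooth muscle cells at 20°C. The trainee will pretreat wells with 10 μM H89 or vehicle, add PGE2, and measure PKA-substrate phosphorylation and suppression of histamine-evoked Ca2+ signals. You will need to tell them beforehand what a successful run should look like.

1. Confirm the inhibitor, because it determines the prediction. In these cells, Rp-8-CPT-cAMPS, st-Ht31 and cyclase inhibition weaken the blot while sparing maximal suppression by PGE2. This practical uses H89, which lowers both, so the ordinary expectation holds.

2. Tell the trainee to expect loss of the PGE2-evoked phosphorylation and a smaller maximal suppression. Histamine will therefore produce larger Ca2+ peaks with PGE2 plus H89 than with PGE2 alone.

3. Include wells without PGE2 under both pretreatments. These supply the basal band intensities and the histamine responses against which suppression is calculated.

4. Use sister wells for the two assays, so that differences between cultures don't obscure the comparison. Stimulate the blot wells with 10 μM PGE2 for 5 minutes, and include a maximal dose in the Ca2+ assay.

5. Describe the response as H89-sensitive, since H89 also inhibits other kinases. A firm claim of PKA dependence calls for viral PKI and its inactive mutant.

6. Sign off the run when phosphorylation and maximal suppression have both fallen relative to vehicle.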